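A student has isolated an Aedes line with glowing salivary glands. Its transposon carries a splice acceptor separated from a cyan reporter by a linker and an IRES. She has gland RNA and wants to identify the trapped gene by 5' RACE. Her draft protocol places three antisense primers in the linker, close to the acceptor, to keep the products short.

**Does the glow show that her primer sites are in the mRNA?** No. A cryptic acceptor just ahead of the reporter can eliminate linker and IRES without abolishing fluorescence. Her primers would then recover nothing, or only minority isoforms.

**Where should she prime?** All three primers belong within roughly the first 300 coding bases of the reporter, which every fluorescence-producing transcript keeps.

**How does she locate the junction?** She sequences the products, including small ones, and traces upstream until the cassette match ends. That boundary should follow a cassette AG and meet a host donor.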